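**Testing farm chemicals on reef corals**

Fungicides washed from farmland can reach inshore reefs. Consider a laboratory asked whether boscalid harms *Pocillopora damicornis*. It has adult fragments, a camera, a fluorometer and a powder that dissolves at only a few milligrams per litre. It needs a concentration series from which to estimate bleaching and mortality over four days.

Let seawater do the dissolving. Stir excess powder in glass at test temperature for two days or longer, rest it for at least an hour, and collect the particle-free central 80%. Dilute this stock and verify the concentrations analytically.

The usual shortcut, dimethylformamide, can stress corals whose survival, tissue, colour and photosynthesis appear normal. *Montipora digitata* may extrude its digestive filaments even under the conventional 100 µL/L ceiling. That knowledge rests on one clone, so check your own species whenever solvent is unavoidable: use about 6 µL/L at most, and count fragments extruding filaments in both seawater and solvent controls.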